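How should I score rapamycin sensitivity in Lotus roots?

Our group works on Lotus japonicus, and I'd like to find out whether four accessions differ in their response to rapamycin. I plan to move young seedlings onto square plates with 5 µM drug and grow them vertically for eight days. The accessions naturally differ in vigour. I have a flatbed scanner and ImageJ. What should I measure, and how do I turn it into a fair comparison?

Measure growth day by day, and express it relative to each accession's own solvent control before you settle on a summary number.

The reason comes from wild-type Arabidopsis on Phytagel, where 10 µM rapamycin inhibits roots for only one or two days. A six-day length mixes those days with the recovered ones and shows hardly any effect. That may or may not happen with your species and dose, so check it in all four accessions.

Pour drug and control plates with matching DMSO, 0.1% in each. Dot the position of every root tip on the back of the plate at transfer, and repeat at the same time daily. On day eight, scan the plates and trace the root between neighbouring dots in ImageJ. Then calculate this for each accession:

Daily ratio = mean growth on rapamycin that day / mean growth on solvent that day

Using the accession's own control allows for its vigour. Be sure to use the separate segments, because running totals retain any early deficit and make recovery hard to see.

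Now plot the ratios against time. If they are flat, or go down and stay down, use the eight-day growth. Don't choose an early window by default, as low doses of stable inhibitors need longer to take full effect.

If the ratios drop and then head back towards 1, the total is diluting the response, and you should show the whole time course. See whether the drop is big enough, and repeats well enough across runs, to distinguish accessions. If so, the first thing to try is an interval during which the drug is still working. Use the same interval for all four, and describe what you find as a difference in early response.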